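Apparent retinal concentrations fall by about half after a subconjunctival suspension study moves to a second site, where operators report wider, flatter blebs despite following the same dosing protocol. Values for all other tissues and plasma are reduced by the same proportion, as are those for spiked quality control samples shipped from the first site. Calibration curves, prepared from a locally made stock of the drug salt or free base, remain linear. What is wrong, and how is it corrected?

The second site's calibration is almost certainly wrong, with standards containing about twice their assigned concentration. The shipped quality controls never entered an animal, so bleb shape cannot explain their fall, and a uniformly misassigned stock still gives a linear curve.

- Check the salt conversion first. Weighing free base while applying a salt correction makes the stock too strong, but explains a twofold error only if the molecular weights differ that much. Confirm that both sites report free base equivalents.
- If that factor falls short, look for a weighing, dilution or purity correction error, or solvent evaporation.

To confirm, dilute both sites' stocks to the same nominal concentration and run them together against a fresh, independently weighed reference. The faulty stock should give about double the response. If the stocks agree, check the working dilutions and whether calibrators and samples receive the same matrix, volumes and internal standard addition.

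Remake the standards using the certificate of analysis, verify that the shipped controls read within 15% of nominal, and reassay retained samples. Where none remain, recalculate only with a documented, verified factor. In future, prepare calibrators and controls from separate weighings.

The animal work should not need repeating. Revisit injection technique only if a difference remains after correction.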